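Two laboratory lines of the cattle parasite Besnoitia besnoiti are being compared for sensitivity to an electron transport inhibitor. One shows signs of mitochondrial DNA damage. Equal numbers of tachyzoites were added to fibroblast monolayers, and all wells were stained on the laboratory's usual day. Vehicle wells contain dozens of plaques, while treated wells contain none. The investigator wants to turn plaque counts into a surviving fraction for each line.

Keep the treated cultures going, with drug present, until slow survivors have had time to form plaques. The reason follows from what a count represents.

Suppose N parasites are added, a fraction e establish infection, and a fraction s of those survive treatment. Let f(t) be the fraction of survivors whose plaques are visible by day t. The expected treated count is N × e × s × f(t). A fully developed vehicle well gives N × e, so the ratio is s × f(t).

This equals survival only when f(t) approaches one. If growth under drug is very slow, f(t) is nearly zero on the usual day, and wells look empty whatever s is. Washing out the drug changes the quantity measured to recovery. Waiting raises f(t), which leads to these steps.

1. Seed about 500 tachyzoites per confluent well and allow 4–5 hours for invasion.
2. Aspirate, then add inhibitor, preferably at several concentrations, or matched vehicle. Leave it on and keep scoring plates still.
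3. Fix one treated set early, around day 5. Abundant plaques then suggest resistance, whereas exclusively late plaques suggest tolerance.
4. Inspect spare treated plates at high magnification on days 5 and 7. Healthy vacuole clusters without clearing mean that f(t) is still low.
5. Fix separate vehicle plates before their plaques merge.
6. Fix both lines' main treated plates together when the spares become countable. Day 12 is a first guess, borrowed from just one Toxoplasma lineage.
7. Use methanol and crystal violet, and count even small plaques under a stereomicroscope. Report 100 × treated plaques / vehicle plaques for each line, with both fixation times.
8. Retest survivors from an unfixed well. High survival with the same delay argues against rare mutants. Test unrelated drugs for equally long, and include a complemented line if available, although rescue may be partial.

Late counts still cannot separate slow replication from quiescence followed by regrowth as the inhibitor decays.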